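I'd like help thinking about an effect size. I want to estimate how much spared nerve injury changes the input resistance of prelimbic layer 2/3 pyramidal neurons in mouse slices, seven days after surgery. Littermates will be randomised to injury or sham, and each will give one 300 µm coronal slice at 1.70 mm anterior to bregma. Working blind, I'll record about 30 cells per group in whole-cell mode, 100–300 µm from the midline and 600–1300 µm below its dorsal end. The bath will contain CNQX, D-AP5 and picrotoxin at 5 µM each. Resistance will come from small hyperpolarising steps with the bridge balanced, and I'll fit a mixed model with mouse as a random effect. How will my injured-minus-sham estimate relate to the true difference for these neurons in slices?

Your estimate should centre on the true difference, with sampling error but no built-in lean in either direction.

Input resistance does vary with depth and subregion, so cell position could mislead you if it differed systematically between groups. Here both groups share one coronal level and one narrow window, and you are choosing cells blind, so any imbalance should be chance scatter. Randomising littermates balances animal differences, while the blockers and measurement method apply equally to both groups.

The mixed model accounts for cells from one mouse being related. Precision will depend on how many mice supply those 30 cells, so report the difference in megohms with its confidence interval and both sample sizes.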